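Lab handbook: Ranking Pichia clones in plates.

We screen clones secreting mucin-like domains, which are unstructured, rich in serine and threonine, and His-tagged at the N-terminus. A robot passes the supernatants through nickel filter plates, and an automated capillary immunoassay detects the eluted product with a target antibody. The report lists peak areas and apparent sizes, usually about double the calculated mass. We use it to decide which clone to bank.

1. Before ranking, run representative eluates on a gel and Edman-sequence every major band, including the highest. O-glycans can more than hide the mass lost to proteolysis, so the best signal may come from a fragment. Its polypeptide weighs at most about 110 Da times the residues from its start to the construct's end.

2. Repeat the immunoassay with anti-His, ideally adding a C-terminally tagged construct. Plate capture does not prove that the tag remains, even in guanidine.

3. Mark exposed lysines and arginines, likely glycosylated stretches and histidine clusters. These show whether a cut could release a tagless, glycosylated piece that still binds nickel. Binding through native histidines is inferred, and mutating them would test it.

4. Examine a stained gel, because small tagged pieces can escape immunodetection.

5. Test for glycans with periodic acid–Schiff stain and broad-specificity α-mannosidase, alongside an enzyme-only control. PNGase F leaves O-glycans attached.

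6. Rank clones on the species with evidence for both ends. Log other peaks as possibly truncated, so that nobody counts them as intact product.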